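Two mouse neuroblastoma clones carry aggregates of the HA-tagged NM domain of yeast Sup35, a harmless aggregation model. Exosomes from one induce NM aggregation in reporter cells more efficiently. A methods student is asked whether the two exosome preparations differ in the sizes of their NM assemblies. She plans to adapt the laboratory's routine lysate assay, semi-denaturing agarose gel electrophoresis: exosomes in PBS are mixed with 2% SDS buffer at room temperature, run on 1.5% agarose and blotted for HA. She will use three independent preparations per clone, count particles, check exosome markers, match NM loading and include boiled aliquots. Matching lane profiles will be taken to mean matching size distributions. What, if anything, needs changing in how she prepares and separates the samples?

The quantity sought is the size of NM assemblies as they exist inside exosomes, so each step must preserve that size.

Release is unlikely to be limiting, because 2% SDS dissolves vesicle membranes. Matched NM loading, particle counts and independent preparations address differences in amount, while boiled aliquots show whether slowly migrating material collapses to monomer. A 1.5% agarose gel is suitable for separating large amyloid polymers.

The difficulty is what SDS does before separation. At room temperature it spares amyloid cores, but disrupts weaker oligomers and the contacts that bundle fibrils into larger particles. That is useful in the routine assay, which detects SDS-resistant polymers. Here, however, one clone could package separate short fibrils and the other large clusters of the same fibrils, and both would give the same smear. Likewise, SDS-sensitive oligomers would run with the monomer. Such differences could affect the number of seeds delivered per unit of NM, and hence induction efficiency. None of the controls would reveal the loss, since every lane contains SDS.

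Matching profiles would therefore establish only that the SDS-resistant cores have similar sizes. Lowering the SDS concentration would leave the same ambiguity. Crosslinking first could preserve weak contacts, but in a crowded vesicle it could also join unrelated neighbours. Separation without denaturation is more direct, although sedimentation reflects shape and associated partners as well as mass.

She should open the exosomes with a mild non-ionic detergent, without SDS or sonication, separate the contents by rate-zonal sucrose sedimentation, and blot boiled fractions, including the pellet, for HA. A luminal exosome marker should remain near the top of the gradient, confirming that intact vesicles are not being mistaken for large assemblies. The size comparison should rest on these gradient profiles.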